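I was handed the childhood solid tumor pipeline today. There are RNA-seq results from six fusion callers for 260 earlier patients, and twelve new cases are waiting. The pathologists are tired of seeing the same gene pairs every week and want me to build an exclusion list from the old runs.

I could concatenate the files and count, but then the most talkative caller writes my list. If it habitually invents a pair that is occasionally real, I will discard the real case even when the other five see it.

So I need to preserve who called what. I'll standardize symbols, match pairs in either order, and keep each program's direction, breakpoints and reads. Votes come first, for old and new samples alike. I'll try three of six and tune on confirmed positives.

Only patients reaching that threshold in one sample enter my numerator, over 260. I'll exclude above 10%, if our commonest driver sits comfortably lower. Separate frequencies for each program will show me whose vote to discount and which programs err together.

Next I'll drop likely read-throughs between same-strand neighbors under 200 kb apart, and anything lacking four reads in some caller. Known pathogenic pairs survive everything with two votes and get inspected with one. Tandem duplications within genes and intergenic breaks need their own review.

This counting scheme isn't well tested, so I'll run dilutions and confirmed patients, each omitted from the table. Switching off the known-pair exemption will show where I'd lose a novel driver.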